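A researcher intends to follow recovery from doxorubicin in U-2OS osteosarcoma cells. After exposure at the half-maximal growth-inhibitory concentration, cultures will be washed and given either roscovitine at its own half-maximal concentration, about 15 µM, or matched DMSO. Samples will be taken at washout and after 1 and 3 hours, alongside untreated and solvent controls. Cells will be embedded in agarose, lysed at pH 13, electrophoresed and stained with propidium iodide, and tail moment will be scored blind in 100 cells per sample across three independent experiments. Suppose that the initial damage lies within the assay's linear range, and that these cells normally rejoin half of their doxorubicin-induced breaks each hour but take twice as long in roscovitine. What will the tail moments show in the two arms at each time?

Let's set the tail moment at washout, minus the untreated background, to 100. Within the linear range, that excess tracks the remaining breaks. With DMSO the half-time is one hour, so we multiply by one half each hour. With roscovitine it is two hours, so we multiply by about 0.71 each hour.

Could roscovitine add breaks of its own? Inhibiting cyclin-dependent kinases can disturb replication and transcription, and prolonged exposure can cause apoptosis. To mimic the predicted gap, though, it would have to generate about a fifth of the initial doxorubicin signal within one hour. That is unlikely at 15 µM, a concentration defined by growth inhibition over much longer periods. A roscovitine-only sample at 3 hours would confirm this cheaply, but we wouldn't expect it to change the picture.

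We should also consider doxorubicin left in the nuclei, since it can keep trapping topoisomerase II and fluoresces in a similar range to propidium iodide. However, both arms start with the same load, and we can take the stated rejoining rates as describing recovery after washing. Lysis, alkaline unwinding and rinsing should remove most of the drug before staining, leaving little to compete with the propidium signal. At pH 13 we will see single-strand breaks and alkali-labile sites as well as double-strand breaks, so our conclusion concerns strand damage overall.

We therefore expect equal tail moments at washout, 100 in both arms. At 1 hour, we should see about 50 with DMSO and 71 with roscovitine. At 3 hours, we should see about 12.5 and 35, respectively. The raw values will be those percentages of the initial excess plus the untreated baseline. Tails shrink in both arms, but the excess in roscovitine is about 1.4 times the control at 1 hour and 2.8 times at 3 hours, reflecting slower rejoining.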